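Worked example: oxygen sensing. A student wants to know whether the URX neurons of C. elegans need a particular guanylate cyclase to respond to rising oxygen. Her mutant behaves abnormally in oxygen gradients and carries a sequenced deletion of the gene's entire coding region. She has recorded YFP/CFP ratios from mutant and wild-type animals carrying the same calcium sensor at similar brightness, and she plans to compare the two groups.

An additional allele is needed when a mutation might leave the gene working in the imaged cell. Promoter deletions can do this despite disrupting behavior. In AFD neurons, for instance, the late CO2 rise is enhanced in the promoter mutant tax-2(p694) but absent in the null. Here the whole coding region is gone, so URX cannot make the cyclase. The student should proceed as planned, calculating (Rf − R0)/R0 from the baseline ratio R0 and the response ratio Rf, then comparing genotypes. Any response that remains can occur without this enzyme.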